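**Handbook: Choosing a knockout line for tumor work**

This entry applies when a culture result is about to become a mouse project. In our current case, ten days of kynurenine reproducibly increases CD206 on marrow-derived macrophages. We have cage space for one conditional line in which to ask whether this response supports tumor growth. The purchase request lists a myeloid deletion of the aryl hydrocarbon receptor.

Most people would order the receptor knockout, but this slow response probably comes from macrophage-made quinolinate.

1. Culture cells with vehicle, kynurenine or equimolar quinolinate, with and without UPF648, because inhibiting kynurenine 3-monooxygenase separates precursor from product.
2. Verify that quinolinate synthesis drops, since failed inhibition resembles direct signaling.
3. Read CD206 on day ten. If only quinolinate works under inhibition, choose a kynureninase deletion, because conversion is required. If kynurenine still works, reconsider receptors or other metabolic branches.
4. Test NMDA receptor/Foxo1/PPARγ signaling before breeding for it, because that downstream route remains proposed.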